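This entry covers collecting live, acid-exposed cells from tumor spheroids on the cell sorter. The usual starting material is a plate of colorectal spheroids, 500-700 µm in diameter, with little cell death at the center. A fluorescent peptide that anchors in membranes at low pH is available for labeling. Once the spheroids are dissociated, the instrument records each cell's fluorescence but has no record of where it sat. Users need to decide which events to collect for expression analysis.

Expect the most strongly labeled cells to come from the core. After a long incubation with pH-low insertion peptide (pHLIP), acid-dependent retention matters more than ease of access. Rim cells carry moderate nonspecific label, cells about 50-100 µm deep are dimmer, and core cells are much brighter. Reading brightness as nearness to the medium would swap core and rim.

1. Choose spheroids of roughly 500 µm or more with minimal necrosis. Smaller ones may not acidify, and dead tissue can disturb labeling.
2. Label them intact for 24 hours with 2 µM fluorescent pHLIP variant 3, together with K-pHLIP carrying a different dye. The long exposure lets inserted probe accumulate, while the non-inserting K-pHLIP marks adsorption.
3. Wash a few spheroids, fix them in 4% paraformaldehyde, and cut 5 µm equatorial cryosections. This check is needed because the pattern has been shown in just one line, and off-center cuts can miss the core.
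4. Plot background-subtracted intensity in 20 µm depth bins, which are fine enough to show the dip. Allow for the different dyes with S(d) = P(d) − K(d) × P(rim)/K(rim), where P is probe intensity, K is control intensity, and d is depth. Only pHLIP should rise in the core. If it does not, vary labeling time and spheroid size to tell poor delivery from weak acidity.
5. Wash and dissociate the remaining spheroids, and compensate for spectral overlap. Otherwise, bright probe signal can spill into the control channel.
6. Collect pHLIP-positive, control-negative cells as the acidic fraction. This gate is essential, because selecting on pHLIP alone also admits rim cells.
7. Collect pHLIP-negative cells for comparison. Enrichment of oxidative phosphorylation and fatty acid metabolism transcripts in the acidic fraction gives indirect support for the assignment.

Do not convert fluorescence to pH without independent calibration.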